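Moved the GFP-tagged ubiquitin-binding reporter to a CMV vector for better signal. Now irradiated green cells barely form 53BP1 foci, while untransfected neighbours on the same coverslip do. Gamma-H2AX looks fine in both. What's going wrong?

Your reporter is almost certainly acting as a dominant negative at CMV expression levels. Recruitment of 53BP1 depends on RNF8 and RNF168 ubiquitin signalling, and an abundant ubiquitin-binding domain can mask those marks from RNF168 and 53BP1. Gamma-H2AX lies upstream, so it stays normal, and the untransfected neighbours show that irradiation and staining worked.

I would take it in this order:

1. In your existing images, plot 53BP1 foci per nucleus against nuclear GFP intensity. Competition predicts foci in the dimmest cells and progressive loss in brighter ones.
2. Compare the old vector, the CMV version and a CMV ubiquitin-binding mutant, or GFP alone if you have no mutant. Fix about an hour after 2 Gy. If only the binding-competent CMV reporter suppresses foci, you have your answer. If the control does too, suspect transfection stress and reduce both DNA and reagent.
3. Lower the expression. Returning to the old vector is simplest. Otherwise, try five- to tenfold less CMV plasmid, made up with empty vector, and look at 16 to 24 hours, although some cells will still be too bright. For regular use, make a stable line with a PGK or doxycycline-inducible promoter and sort for low GFP.
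4. Recover the signal through detection. An anti-GFP antibody or labelled nanobody works well in fixed cells, while mNeonGreen or camera binning helps live. Brief pre-extraction with 0.2% Triton in cold CSK buffer can remove diffuse background, but may strip a weak binder and prevents you judging total expression.

Use the intensity plot to set a GFP ceiling below which 53BP1 counts match the neighbours, and apply it with fixed acquisition settings. Check the old construct against it too, since cells with impaired 53BP1 recruitment may also repair breaks differently.

If even barely detectable reporter interferes, use a weaker binder or fewer tandem repeats, or stain endogenous ubiquitin conjugates with FK2 in fixed cells.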